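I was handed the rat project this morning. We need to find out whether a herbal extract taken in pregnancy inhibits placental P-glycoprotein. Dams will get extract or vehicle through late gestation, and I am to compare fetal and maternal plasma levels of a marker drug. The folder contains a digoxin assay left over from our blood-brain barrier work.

Ordinarily I would reuse digoxin, but it could hide real inhibition. In mice, this narrow, poorly permeable drug apparently dodges the pump through gap junctions linking the placenta's two syncytial layers. Rats share that architecture, so success in brain gives me no assurance. I will infuse bulky, lipophilic paclitaxel to steady state instead, measure binding by equilibrium dialysis in each group, and multiply each fetal-to-maternal ratio by fetal over maternal unbound fraction. Because I am borrowing an unproven mechanism from mice, I will first check that a known inhibitor raises the ratio.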